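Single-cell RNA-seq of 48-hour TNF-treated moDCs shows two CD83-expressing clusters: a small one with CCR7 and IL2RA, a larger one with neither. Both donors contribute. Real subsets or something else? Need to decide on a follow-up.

My best bet is two maturation states. The small CCR7/IL2RA cluster looks like fully matured DCs, and the larger one like partially matured cells. Was IL-4 still in the medium when you added TNF? If so, it's my first suspect, because it opposes TNF-driven maturation and favors CD83-positive cells lacking CCR7 and CD25 (IL2RA). Seeing both donors argues against a donor artifact, but doesn't establish stable subsets.

Check three things in the existing data first:

- Look for LAMP3, FSCN1, CCL19, BIRC3 and CD274 in the small cluster, with more CD1A, CD209 and MRC1 in the large one. That pattern supports a maturation difference. CD14, CD163 and MAFB in the large cluster would instead suggest macrophage-like cells.
- Compare UMI counts, mitochondrial fractions and doublet scores, since low depth could explain missing CCR7 and IL2RA.
- See whether CD83 tracks with FOS, JUN and heat shock genes, which would suggest induction during harvesting.

For the follow-up, I'd run flow cytometry on three or four donors before sequencing more. Wash the immature cells two or three times, since even a little IL-4 can lower CCR7, and replate in fresh medium with GM-CSF. Compare unstimulated cells, TNF alone, TNF plus your usual IL-4, and TNF plus PGE2 (1 µg/mL) at 24, 48 and 72 hours. Include a full maturation control with TNF, PGE2, IL-1β (10 ng/mL) and IL-6 (1,000 U/mL). Stain for viability, CD83, CCR7, CD25, CD86, CD1a and CD14. CCR7 staining often improves at 37°C for 15 to 20 minutes before adding the other antibodies.

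If the cells shift substantially toward double positive without IL-4, with PGE2 (which promotes both CCR7 and CD25), or simply with time, incomplete maturation is the likely explanation and I wouldn't pursue a subset story.

If a distinct negative population persists, sort the CD83-positive cells into CCR7/CD25 double-positive and double-negative fractions, and reculture each with and without the full cocktail for 24 to 48 hours. Conversion of the negative fraction is the informative result, since mature cells rarely revert. Only if it stays distinct would I invest in CCL19 migration and T cell stimulation assays to define the difference.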